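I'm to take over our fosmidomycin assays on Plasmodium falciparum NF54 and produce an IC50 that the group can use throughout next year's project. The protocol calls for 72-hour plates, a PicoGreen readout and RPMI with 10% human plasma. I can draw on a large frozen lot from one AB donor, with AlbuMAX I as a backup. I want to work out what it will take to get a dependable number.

The 10% plasma is what catches my eye. Even that much gives NF54 enough lipid to salvage through its prenol kinase and partly get around fosmidomycin. The molecule is probably geranylgeraniol. Taking the lipids out lowers the IC50 by a factor of about three, so my number will belong to this medium. Checking that the cultures look healthy won't help, since they don't need salvage until the drug is there.

Our donor's shift may be larger or smaller, so I'll measure it.

1. I'll thaw enough of the AB lot for both arms and set the whole-plasma portion aside.
2. I'll solvent-extract 20 mL, then dialyze it overnight against 5 L of 0.9% saline to get rid of the solvent.
3. I'll prepare both media at 10% plasma. The delipidated one also needs 30 µM palmitate, 30 µM oleate and 6 µM cholesterol.
4. I'll set up matching 72-hour titrations together, using the same red cells and PicoGreen readout, with no-drug wells for each medium.
5. I'll do the pair three times, fitting each curve against its own controls and comparing IC50s within each run.

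A reliably lower IC50 after delipidation, with comparable no-drug growth, means I give the group both numbers. I could then say that the medium affects potency, but I couldn't name the lipid or dismiss an effect of the extraction and dialysis. Agreement within assay error means I carry on with ordinary medium for this lot, although salvage might be operating on both sides.

I mustn't label the delipidated arm, or AlbuMAX I, as "no salvage". Parasites lacking the kinase are more sensitive in both, and nobody knows what supplies the leftover protection. If we need that baseline, I'll ask whether a prenol kinase knockout is available.

For the project, I'll reserve a year's supply of this lot, hold it at 10%, and write both details on every result. Any AlbuMAX runs will go in a separate table.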